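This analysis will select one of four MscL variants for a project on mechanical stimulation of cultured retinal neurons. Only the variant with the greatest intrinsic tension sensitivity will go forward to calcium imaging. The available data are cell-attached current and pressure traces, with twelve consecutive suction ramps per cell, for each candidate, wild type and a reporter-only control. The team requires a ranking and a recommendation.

The ranking will use full responses only. Early ramps often evoke partial responses, whose thresholds can be similar across variants and nearly twice a sensitive variant's full threshold. Ranking by first ramps or overall means could therefore discard the best candidate.

An analyst blind to variant and pressure will label sweeps as partial (bursts of small events) or full (larger, quieter currents closing sharply on release). Sweeps that do not regain baseline will be excluded. Threshold will be the measured pressure at the first evoked current or clear slope change.

Each class will be averaged separately within patches, with cells as replicates. The lowest full threshold will determine the recommendation, provided thresholds stabilize across cycles and controls lack comparable currents. Partial thresholds will never replace missing full ones, but will be reported with cycles to conversion and the fraction never converting.

Because support for this approach is limited, the leading candidates will be confirmed in excised patches. Imaging must then establish performance in undisturbed neurons, which early responses may reflect better.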